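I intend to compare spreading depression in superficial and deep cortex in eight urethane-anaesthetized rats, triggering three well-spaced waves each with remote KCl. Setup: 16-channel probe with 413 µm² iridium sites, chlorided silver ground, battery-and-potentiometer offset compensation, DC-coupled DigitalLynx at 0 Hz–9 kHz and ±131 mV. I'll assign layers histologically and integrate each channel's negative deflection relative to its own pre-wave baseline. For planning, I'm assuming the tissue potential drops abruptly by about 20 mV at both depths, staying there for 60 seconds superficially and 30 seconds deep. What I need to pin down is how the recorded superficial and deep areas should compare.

I get tissue areas of 20 × 60 = 1,200 mV·s superficially and 20 × 30 = 600 mV·s deep. If I ended up recording a misleading ratio despite good histology, steady baselines and no clipping, where would I look?

I'd look at the electrode interface. A small iridium site behaves largely as a capacitor, forming a high-pass filter with the headstage input resistance. Neither the 0 Hz setting nor offset compensation removes that, and a test signal wired straight into the amplifier would miss it. Identical sites wouldn't cancel the error, because the longer event would lose more area.

How large is it likely to be? I estimate roughly 100–400 pF for 413 µm² of bare iridium, and more if it is oxidized. The recorded area is amplitude × τ × (1 − exp(−duration/τ)), where τ is resistance times capacitance. A 10-second time constant would collapse the ratio to about 1.05, but that needs an input resistance of around 25–100 GΩ. The buffer headstages normally used with this kind of DC system should be in the teraohm range, giving roughly 100–400 seconds or more and a ratio of about 1.75–1.95. Any charge transfer across the interface would reduce the sag further. So I expect modest droop, although the actual headstage specification matters.

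I also wonder about iridium responding to oxygen and pH changes during the wave. That could alter the shape, but erasing the contrast would take a depth-specific error of around 10 mV sustained throughout the superficial event, which seems less likely than a smaller contribution at both depths.

I'd plan on superficial areas about twice the deep ones, near 1,200 and 600 mV·s, with both possibly somewhat low and the ratio slightly under two. To confirm the time constant, I'd apply a 20 mV, 60-second step through saline to the actual probe and headstage.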